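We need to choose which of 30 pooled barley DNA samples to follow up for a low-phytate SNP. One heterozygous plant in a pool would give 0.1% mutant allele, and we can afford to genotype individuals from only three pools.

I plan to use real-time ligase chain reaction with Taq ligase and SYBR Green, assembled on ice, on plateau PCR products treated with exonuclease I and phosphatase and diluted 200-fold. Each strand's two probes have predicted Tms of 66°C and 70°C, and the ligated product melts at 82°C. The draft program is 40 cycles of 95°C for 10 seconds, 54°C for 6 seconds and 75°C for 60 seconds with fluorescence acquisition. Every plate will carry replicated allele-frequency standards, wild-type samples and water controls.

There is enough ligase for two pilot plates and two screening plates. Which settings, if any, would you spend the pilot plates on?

At 0.1% mutant allele, your limit is likely to be background ligation, either on the thousandfold excess of wild type or between blunt probe duplexes without any template. Both make a product that amplifies as well as the real one, so the pilots should go on whichever steps let that happen.

The 54°C step is one candidate. It is twelve degrees below the weaker probe's Tm, so mismatched probes should bind readily, although six seconds gives them little time.

The 75°C step is easier to overlook. It is there for reading fluorescence, but Taq ligase remains active at that temperature, and you hold it ten times longer. The predicted Tms suggest the probes will have melted, but melting is gradual and SYBR Green stabilises duplexes, potentially by several degrees. Some probes may therefore keep binding throughout that minute. Correct junctions seal quickly, so I would expect the extra time to favour the slower, wrong ligations. Surviving probe duplexes would also raise the baseline fluorescence.

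The cleanup enzymes worry me less. Exonuclease I could digest your probes and phosphatase could remove their 5' phosphates, but dilution, assembly on ice and the first heating should leave the usual heat-labile enzymes little opportunity. Polymerase will survive from the PCR, but with the dNTPs destroyed it has nothing to extend with. Taking the PCRs to plateau should also keep input reasonably even between pools.

I would spend the pilots on the acquisition step and the annealing temperature. Run the first plate with your draft hold and an annealing gradient from 54°C to about 64°C. Run the same gradient on the second, but read at about 78°C, still below the product's melting point, for the shortest time your instrument allows. Put replicated wild type, 0.1% standard and water at each temperature, and screen with the program that separates 0.1% from wild type most clearly relative to replicate scatter. I am moderately confident that the shorter, hotter read will win, but less sure of the best annealing temperature.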